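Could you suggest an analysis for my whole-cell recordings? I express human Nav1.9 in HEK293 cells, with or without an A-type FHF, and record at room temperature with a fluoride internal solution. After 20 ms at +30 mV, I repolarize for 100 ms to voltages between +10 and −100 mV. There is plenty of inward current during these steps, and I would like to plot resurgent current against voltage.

Measure resurgence only in the first several milliseconds of repolarization. The FHF-mediated current peaks at about 2 ms. Nav1.9 also carries a current that builds over tens of milliseconds even without FHF, so a whole-step maximum can show resurgence where there is none.

Overlay normalized traces from both groups to find the hump that controls lack. Fix a window that opens once control tails have mostly gone and closes before the slow rise. Opening at 4 ms is workable but costs about a fifth of the peak at −70 mV, so go earlier if you can.

At each voltage, plot 100 × (largest leak-subtracted inward current in the window)/(peak transient current near −30 mV). Do not subtract the end-of-step current, since most of it develops after your peak.

Then lengthen the steps to 1 s. The hump should vanish while the late current persists. Give the latter its own plot. It is probably window current, which you can check against activation × availability × (V − Erev), using each group's own curves.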